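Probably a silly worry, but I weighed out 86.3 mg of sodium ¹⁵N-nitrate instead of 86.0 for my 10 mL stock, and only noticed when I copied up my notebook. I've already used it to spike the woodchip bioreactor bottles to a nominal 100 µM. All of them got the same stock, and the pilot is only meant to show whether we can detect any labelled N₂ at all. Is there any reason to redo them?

There's no reason to redo them. The extra 0.3 mg is only 0.35%, so your bottles got about 100.3 µM instead of 100. That is within ordinary pipetting error and has no bearing on whether you can detect labelled N₂.

Note the actual mass, label the stock as 100.3 mM and carry on with the pilot.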